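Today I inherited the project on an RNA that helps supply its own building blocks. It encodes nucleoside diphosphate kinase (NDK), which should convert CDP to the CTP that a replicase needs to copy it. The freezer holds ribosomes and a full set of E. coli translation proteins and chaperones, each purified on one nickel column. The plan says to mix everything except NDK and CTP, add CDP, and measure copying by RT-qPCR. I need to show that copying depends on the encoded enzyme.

Leaving out the NDK stock will not give me a mixture free of NDK. A micromolar component with a 0.1% impurity brings in nanomolar host enzyme, which could support copying whatever my RNA encodes.

My first decision is to drop trigger factor. Its preparations can stay rich in NDK activity after purification that cleans other proteins, and translation works without it. Nobody has established why the activity persists, but I need not solve that to omit it.

I will put each remaining tagged protein over two successive affinity columns, washing with high salt and nonionic detergent. The ribosomes get two washes in buffer with 0.33 M KCl and 1% Triton X-100, pelleting at 150,000 g for two hours at 4°C, followed by exchange into low salt.

This advice rests on one laboratory's preparations, so I will assay my stocks before and after, measuring ATP formed from ADP with and without CTP. Then I will check that adding NDK mRNA increases copying. Yield will probably fall, so I am saving some old mixture for expression gels.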